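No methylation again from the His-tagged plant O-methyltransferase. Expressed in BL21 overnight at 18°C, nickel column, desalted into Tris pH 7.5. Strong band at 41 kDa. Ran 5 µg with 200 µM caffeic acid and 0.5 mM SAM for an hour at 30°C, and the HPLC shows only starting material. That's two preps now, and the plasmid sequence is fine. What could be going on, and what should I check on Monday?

I'd suspect the SAM first, since it degrades readily and would sink both preps. Next, caffeic acid may be the wrong substrate, as many annotated caffeic acid O-methyltransferases prefer something else. Misfolded protein comes third.

On Monday, use fresh SAM and 25 µg enzyme in 100 mM Tris with 1 mM DTT, sampling at one hour and overnight. Check the final pH, because SAM stocks are acidic. Try caffeic acid, quercetin, esculetin and 5-hydroxyferulic acid if available, with no-enzyme controls. Magnesium is unlikely to matter for this size class.

Alongside, run a known active COMT (with magnesium if mammalian), plus expressing and empty-vector lysates. If the COMT fails, troubleshoot the assay. If your lysate works but purified protein doesn't, repurify quickly with 10% glycerol and reductant. If neither works, check for aggregation by gel filtration and try an MBP fusion.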